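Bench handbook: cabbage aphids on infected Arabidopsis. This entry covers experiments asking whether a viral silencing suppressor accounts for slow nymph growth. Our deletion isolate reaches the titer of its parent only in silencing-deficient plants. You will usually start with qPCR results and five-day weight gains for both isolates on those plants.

1. Run mock, parent and deletion treatments on wild-type and mutant plants, checking titers. The mutation can change why aphids grow poorly without changing their weights.
2. Record 12-hour electrical penetration graphs to measure phloem ingestion against mocks.
3. Move weighed nymphs to healthy wild-type plants, judging recovery of growth rate against similarly transferred mocks.
4. Read reduced ingestion with recovery as deterrence, and undiminished ingestion without recovery as toxicity. Other patterns are ambiguous.
5. Identify which treatment matches the parent virus's mechanism in wild type, since that defines normal infection. A matching deletion makes the gene unnecessary as a trigger.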